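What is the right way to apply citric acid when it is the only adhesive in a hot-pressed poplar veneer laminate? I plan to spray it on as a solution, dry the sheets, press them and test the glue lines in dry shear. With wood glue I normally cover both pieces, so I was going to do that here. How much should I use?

Use about 134 g/m² of 50% solution, on just one face per joint, and leave the opposing face bare. That combination bonds well. Two equally treated poplar faces delaminate severely, though the evidence is only a passing observation. Nobody knows whether the cause is having acid on both sides or having twice as much, so don't rely on two half coats or one extra-heavy coat. Check trial panels for delamination and dry shear, and stay with the single coat unless your own comparison shows that coating both works equally well.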